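Yeast with a heat-sensitive DNA ligase sometimes grow surprisingly well after a second gene is deleted. Yet the ligase itself may have become stable again, possibly through a compensating mutation favoured during growth. Rebuilding the strain can reproduce the illusion, since every isolate is under the same pressure.

Repetition cannot remove a bias that propagation introduces each time.

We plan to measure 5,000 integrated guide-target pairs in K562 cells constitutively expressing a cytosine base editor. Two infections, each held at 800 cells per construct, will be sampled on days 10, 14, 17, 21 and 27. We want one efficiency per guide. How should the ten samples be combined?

Combining dates assumes an unchanging population, but prolonged growth rewards any cell relieved of a burden. Just as yeast with restored ligase can prevail, so might cells with little editor activity. Although a cost of editing is unproven, editing in K562 can fall from about three weeks, even with coverage intact. Pooling everything could therefore lower the estimates. Here the replicates also tend to diverge, which adds noise.

Begin with guides having at least 100 reads in every sample compared. Plot mean editing at protospacer positions 4–8 by day, and correlate both replicates and neighbouring days. Expect to retain days 10–17, excluding later harvests once editing or agreement drops. Divide summed edited reads by summed total reads over the retained days within each infection. This leaves two independent replicates, whose agreement should be checked before merging.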